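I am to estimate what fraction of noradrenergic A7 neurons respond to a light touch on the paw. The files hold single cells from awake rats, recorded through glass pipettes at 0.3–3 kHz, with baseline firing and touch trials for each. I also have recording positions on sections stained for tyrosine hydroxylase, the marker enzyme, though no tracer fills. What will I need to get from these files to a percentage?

I need to build the denominator first, choosing cells by how late the spike's trough is relative to its first phase. In rat A7, putative noradrenergic spikes overlap ordinary ones in width and usually have no notch after the peak. A width rule would let the wrong cells into my fraction, and a notch rule would lose most of the right ones.

With touch trials hidden, I'll average each cell's spikes, peak upward. I'll divide the time from onset to trough by the time from onset to the post-peak baseline crossing. If ordinary spikes don't land near 1.5, I'll recheck my landmarks and filtering.

Above roughly 1.7 counts as long, but that boundary is provisional, so I'll look for my own gap and won't invent one. I'll also see whether cells in the stained region that fire steadily near 1 Hz stand out better by ratio than by trough time alone. A tie means keeping trough time, and failure of both means relying on histology and firing.

Some other neurons have long spikes too. I'll therefore require a position among stained neurons, treat slow, steady firing as support, and then count touch responders within that putative noradrenergic set.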